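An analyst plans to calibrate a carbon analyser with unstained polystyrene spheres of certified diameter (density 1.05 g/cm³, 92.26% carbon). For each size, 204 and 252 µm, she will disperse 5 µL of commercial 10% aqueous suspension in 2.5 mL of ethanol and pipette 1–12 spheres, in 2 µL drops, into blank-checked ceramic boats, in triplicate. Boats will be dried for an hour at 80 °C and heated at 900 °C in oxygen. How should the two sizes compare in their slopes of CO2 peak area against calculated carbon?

At 900 °C in oxygen, polystyrene burns completely, so peak area follows carbon mass regardless of sphere size. Diameter, density and composition give about 4.3 µg of carbon per 204 µm sphere and 8.1 µg per 252 µm sphere.

Surfactant could add carbon, but even assuming 0.5% in the stock, the 500-fold dilution leaves only about 20 ng per drop, under 0.5% of one sphere's carbon. Trace additives within the polymer displace material of broadly similar carbon content, and drying removes the ethanol.

The two slopes should therefore agree within measurement error, and the data can be pooled into one calibration covering roughly 4–97 µg of carbon.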